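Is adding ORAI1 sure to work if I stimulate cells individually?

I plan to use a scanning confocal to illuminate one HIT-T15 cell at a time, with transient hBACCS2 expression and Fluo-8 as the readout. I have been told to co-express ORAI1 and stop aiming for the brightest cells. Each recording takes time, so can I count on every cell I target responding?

The fix works in these cells, though it does not make every cell respond. Expect many responders throughout the expression range.

With hBACCS2 alone, HIT-T15 responses shrink as expression rises, and the high expressers lack enough usable Orai. That shortage belongs to the cell, so illuminating cells individually leaves it in place, and aiming at bright ones spends your time on weaker responders.

Use hBACCS2-IRES-ORAI1-IRES-mCherry, which supplies the matching channel from the same transcript. Target dim, medium and bright cells at first, then concentrate on the range giving the best ΔF/F.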